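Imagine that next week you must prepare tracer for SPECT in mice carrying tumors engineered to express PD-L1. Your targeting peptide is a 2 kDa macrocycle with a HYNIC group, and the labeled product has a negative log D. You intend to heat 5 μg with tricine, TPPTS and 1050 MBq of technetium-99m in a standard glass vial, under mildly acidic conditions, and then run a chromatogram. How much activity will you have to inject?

It is tempting to multiply 1050 MBq by the labeling yield. But a chromatogram tells you only about the liquid you sampled. With so little peptide, ordinary glass can hold over eighty percent of the activity, despite excellent labeling and a negative log D. You could be left with about 200 MBq or less. The peptide likely occupies a limited set of surface sites that claim a large share of a small batch.

So measure what comes out. First, set up four conditions, each in duplicate: 5 and 15 μg, in ordinary and in silanized glass. Second, record each starting activity and its time, and label at the volume and temperature you really intend to use. Third, withdraw the liquid and count it, and count the emptied vial too. This is the step you must never skip. Fourth, correct the readings to the starting time, using the six-hour half-life, and divide withdrawn activity by starting activity. That fraction is your recovery.

When recovery is poor, silanized glass with a little more unlabeled peptide may restore it, and you try that first.

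Will the extra peptide spoil your images? Work out the molar activity. Nanomoles equal 1000 times the micrograms, divided by the molecular weight in daltons, so 15 μg is 7.5 nmol. Divide 1050 MBq by 7.5 and you have 140 GBq/μmol.

For this tracer in these mice, tumor uptake is greatest around 100–300 GBq/μmol. Strip out the unlabeled peptide by HPLC and you lose about half the uptake. A little carrier presumably fills binding sites outside the tumor. Go down to 1.5–15 GBq/μmol and you also lose about half, because the excess competes within the tumor.

Choose the lowest mass that recovers well within 100–300 GBq/μmol, leave the carrier in, and plan your injections from the activity you can withdraw.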